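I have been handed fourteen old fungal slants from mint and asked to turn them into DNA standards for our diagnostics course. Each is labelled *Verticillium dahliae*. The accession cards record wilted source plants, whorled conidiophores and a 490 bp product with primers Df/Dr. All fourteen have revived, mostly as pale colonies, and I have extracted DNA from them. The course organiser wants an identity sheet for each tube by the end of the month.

My first thought was to repeat the PCR and sign the sheets, but that would repeat any original mistake. Df/Dr can give the same band from *Gibellulopsis nigrescens*, a lookalike with overlapping hosts, and from *V. isaacii* and *V. longisporum* A1/D1. My positive control and water blank would behave perfectly either way. What I need most is a sequence from every culture.

1. I will amplify and sequence ITS with the universal primers ITS1/ITS4 for all fourteen, however convincing their cards look. I will repeat poor reads and repurify any mixed culture.
2. I will align the reads with authenticated references for all ten *Verticillium* species and *G. nigrescens*, trim them to equal length, and build a bootstrapped tree rooted on *Gibellulopsis*. Copying the top database hit will not do, since real *V. dahliae* often matches records labelled *V. longisporum*.
3. I will run A1f/A1r alongside known *V. longisporum* DNA. That hybrid's A1/D3 lineage has *V. dahliae*-type ITS, so my tree cannot exclude it. The hybrid gives a 310 bp band, and *V. dahliae* gives none.
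4. I will look for resting structures. *V. dahliae* makes microsclerotia, whereas *G. nigrescens* makes only chlamydospores. These pale cultures may have stopped making either, so finding none will tell me nothing.
5. I will sequence actin or elongation factor 1-alpha wherever the placement is ambiguous, remembering that slight ITS variation within the species is normal.

A sheet will say *V. dahliae* only if the sequence groups with that species and A1 is negative with a working control. A clean sequence overrules the card. Anything unsequenced stays "presumptive *V. dahliae*; *G. nigrescens* not excluded" and cannot serve as a standard.

Evidence on how often the primers cross-react is thin, and conditions may matter. If I can borrow known *G. nigrescens* DNA, I will try it in our class protocol.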